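A treatment pushed beyond its tested limits can kill cells, whose silence then passes for regulation. Budding yeast tolerate sorbitol alone, yet many die, for unknown reasons, when mating pheromone accompanies it. The corpses stop making fluorescent reporters and can glow red, so two compatible signalling responses appear mutually exclusive. Tolerance under one condition doesn't certify another.

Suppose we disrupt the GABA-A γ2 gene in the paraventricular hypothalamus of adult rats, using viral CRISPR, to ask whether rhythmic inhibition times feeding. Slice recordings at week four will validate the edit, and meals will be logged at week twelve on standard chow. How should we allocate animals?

Here the untested condition is the extra eight weeks, and a flat feeding rhythm is the ambiguous silence. In adult mice, γ2 deletion can look like clean disinhibition at four weeks yet kill these neurons by eight to twelve, probably through overexcitation. In rats this is only a suspicion. Unlike dead yeast, lost neurons can't be filtered out of the readout, so allocate as follows.

1. Reserve edited and control-vector rats for weeks four, eight and twelve.
2. Stain for cleaved caspase-3, and count neurons independently of the viral reporter.
3. Log meals from the start, comparing the onsets of flattening and degeneration.
4. To test rhythmicity, add adults whose γ2 is replaced by a constantly expressed copy, verifying steady, near-normal protein and survival through week twelve.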